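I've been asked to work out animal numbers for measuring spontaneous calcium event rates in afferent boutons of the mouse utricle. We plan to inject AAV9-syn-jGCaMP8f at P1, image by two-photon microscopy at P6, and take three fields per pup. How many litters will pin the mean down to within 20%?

Before calculating, I should think about what gets counted: brief brightenings of tiny objects, only days after reporter delivery. When light is scarce, small events become indistinguishable from noise. That error always runs downward, so replication won't average it away. If these boutons are dim, more litters will just tighten my interval around an underestimate.

In neonatal cochlear terminals, this virus reports roughly tenfold fewer transients than transgenic GCaMP6, probably through weak expression, so the older transgenic indicator is the better baseline tool there. For the utricle, that is only a suspicion.

I'll schedule a pilot against Snap25-GCaMP6s, first confirming that it labels these boutons. I'll match age and optics, record at least five minutes per field, and plot rate against resting brightness. If the virus is hiding events, its rates should be lower and its dimmest boutons quietest. In that case I'll use the transgenic and calculate litters from its variance.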